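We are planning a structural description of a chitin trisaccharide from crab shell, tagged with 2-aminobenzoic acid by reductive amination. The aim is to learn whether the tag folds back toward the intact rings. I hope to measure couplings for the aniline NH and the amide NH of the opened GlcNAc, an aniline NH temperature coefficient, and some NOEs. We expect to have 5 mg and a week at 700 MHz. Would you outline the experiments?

The standard choice would be pH 6 throughout, but it excludes alkaline conditions on the strength of generic exchange rates, which can mislead for this kind of linker. In hyaluronan tetrasaccharide bearing your tag, both linker NH protons are best measured together at pH 9.4 and 5 °C. Whether a chitin sugar shares that optimum remains open, so begin there and verify it.

1. Dissolve the compound to 1 mM in 95% H2O/5% D2O, set the pH to 9.4, and take a 1D proton spectrum at 5 °C. Omit buffers, many of which hasten exchange, and suppress the water without presaturation.

2. Repeat at pH 6, 8 and 10, taking care to distinguish the linker amide from those of the two intact rings. Both linker signals must show resolved splittings. Keep 9.4 unless another pH resolves the pair better, and read off the three-bond couplings.

3. With the same sample, follow the aniline NH shift at 5, 15, 25 and 37 °C. Its slope against temperature is your coefficient. A small magnitude would suggest a hydrogen bond to the ortho carboxylate without proving one. The amide may fade on warming, so finish the couplings first.

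4. Collect NOEs among nonexchangeable protons from a 3 mM solution in 100% D2O at pH 6.0 and 5 °C, starting with a 700 ms mixing time. Don't count on NH NOEs just because the NH peaks look good.

5. Compare the carbon-bound proton shifts at the two pH values, and merge the restraints only if they coincide.

6. Model the tagged end as several conformers, retaining known conformations for residues whose shifts match those of the untagged sugar.

Give your first day to the cold sample at pH 9.4 and its three comparisons.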